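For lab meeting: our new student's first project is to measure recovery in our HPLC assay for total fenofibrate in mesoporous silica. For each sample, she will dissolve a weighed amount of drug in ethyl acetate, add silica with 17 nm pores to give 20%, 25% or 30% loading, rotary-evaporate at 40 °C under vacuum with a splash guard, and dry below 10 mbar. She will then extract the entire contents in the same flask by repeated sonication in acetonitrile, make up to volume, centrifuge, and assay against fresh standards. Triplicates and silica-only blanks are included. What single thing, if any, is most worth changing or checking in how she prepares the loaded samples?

A recovery experiment needs a known amount of drug in the material being extracted. Solvent loading can undermine that, because some drug dries onto the glass and the powder scraped out holds less than its nominal loading. Your student extracts everything in the original flask, though, so drug on the wall is still counted. Uneven distribution through the powder is harmless for the same reason, since she takes no subsample. Water in the silica or residual ethyl acetate would distort a result expressed per gram of powder, but her reference is the weighed mass of drug.

At 30% loading, some fenofibrate might crystallise outside the pores. That would matter for a dissolution or physical stability study, but crystalline and amorphous fenofibrate both dissolve readily in acetonitrile. Pores of 17 nm are far wider than the molecule, and repeated sonication in a polar solvent should release this neutral compound from the surface. Any drug that stays bound is part of what she is trying to measure.

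That leaves destruction or physical loss before extraction. Fenofibrate has negligible volatility at 40 °C, even under this vacuum, and its hindered ester should survive brief, mild contact with ethyl acetate and silica. Dry silica can fly during rotary evaporation, and anything reaching the splash guard has left the sample. However, ordinary gentle control of the vacuum deals with that, and appreciable carryover would show as powder in the guard and probably as scatter among the triplicates. The blanks cover interference from the silica.

I see no risk in the preparation that warrants a change or an extra check. She should go ahead as planned.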